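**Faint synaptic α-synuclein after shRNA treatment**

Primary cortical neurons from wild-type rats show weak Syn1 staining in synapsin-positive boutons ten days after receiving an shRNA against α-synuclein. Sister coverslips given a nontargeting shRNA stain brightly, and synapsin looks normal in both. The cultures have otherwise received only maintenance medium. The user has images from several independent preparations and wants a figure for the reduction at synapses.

Most people would simply compare Syn1 intensity between conditions, and that is correct here. Confirmation with a C-terminal antibody becomes important when α-synuclein is aggregating, which may hide Syn1's site at residues 91–99. These unseeded wild-type neurons have only had their expression lowered, so read the faint signal as less protein. Select boutons by synapsin, subtract background and average within each preparation. Report 100 × (1 − knockdown mean / control mean), treating preparations as replicates. The existing images are sufficient.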